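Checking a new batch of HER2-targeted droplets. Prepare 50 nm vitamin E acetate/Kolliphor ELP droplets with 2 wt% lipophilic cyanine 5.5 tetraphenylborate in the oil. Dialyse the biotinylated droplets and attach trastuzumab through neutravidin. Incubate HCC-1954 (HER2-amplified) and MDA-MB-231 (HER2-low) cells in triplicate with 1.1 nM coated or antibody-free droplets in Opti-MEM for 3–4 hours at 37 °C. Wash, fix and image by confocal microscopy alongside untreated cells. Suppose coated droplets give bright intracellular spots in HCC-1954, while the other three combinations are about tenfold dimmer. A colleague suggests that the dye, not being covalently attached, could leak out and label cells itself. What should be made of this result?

The batch is working: the result shows antibody-dependent uptake of droplets by HER2-amplified cells, and dye leakage does not account for it.

The colleague's suggestion is reasonable in principle, because a dye that is merely dissolved in oil can transfer to cell membranes. However, antibody-free droplets carry the same dye in the same oil and were applied at the same concentration for the same time. If dye escaping into the medium were doing the labelling, they would light up HCC-1954 cells too. If the coating step had made the droplets leaky, the coated ones would also label MDA-MB-231 cells, since free dye does not recognise HER2. Both combinations are about tenfold dimmer, which limits nonspecific labelling, including leakage, to roughly a tenth of the targeted signal.

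The chemistry agrees. Pairing a lipophilic cyanine with the bulky, hydrophobic tetraphenylborate ion keeps it strongly partitioned into the oil, and Opti-MEM without added serum offers little protein or lipoprotein to draw it out. Intracellular spots are also what uptake into endosomes should produce after 3–4 hours at 37 °C. Any dye released after that uptake would still have been delivered through HER2.

The faint signal in the other three combinations, to the extent that it exceeds that of untreated cells, fits a little nonspecific uptake and the low HER2 level of MDA-MB-231. Record the batch as HER2-selective, with about tenfold contrast under these conditions, and go ahead with it.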